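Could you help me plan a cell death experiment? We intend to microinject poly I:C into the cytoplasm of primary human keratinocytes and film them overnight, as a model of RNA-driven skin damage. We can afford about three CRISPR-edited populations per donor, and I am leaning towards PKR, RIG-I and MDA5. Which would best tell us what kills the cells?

Make PKR, TRIF and PKR/TRIF double knockouts. In HeLa cells, injected poly I:C needs both proteins for full, rapid killing, while RIG-I and MDA5 are individually dispensable. TRIF, the adaptor for endosomal TLR3, barely kills until PKR makes its signal lethal, so a purely cytosolic panel misses it. Keratinocytes may differ, so check by following each knockout against unedited cells for 12 hours. Also compare drug-activated PKR, 5 µg/ml poly I:C in the medium, and both together. Credit cooperation if the combination gives extra killing that disappears without TRIF.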